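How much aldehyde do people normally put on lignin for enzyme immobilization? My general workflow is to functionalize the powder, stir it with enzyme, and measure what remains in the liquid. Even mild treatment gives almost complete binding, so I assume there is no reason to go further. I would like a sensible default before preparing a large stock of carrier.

Use about 1.5 mmol/g as your default. Complete binding says little here, because lignin captures protein with or without aldehydes. A mildly treated powder can be fully loaded and almost inactive. The likely reason is that its exposed hydrophobic surface harms the enzyme more than additional covalent links do.

Before committing your stock, compare your current material with the denser version, using equal incubation times and 5 mg of protein per gram. Wash the powders, assay them directly, and keep whichever delivers more activity per gram. Alongside them, test powder whose aldehydes you have first quenched with sodium borohydride. Heavy binding to it shows that the backbone is adsorbing enzyme.

If you see that together with weak activity, make the surface hydrophilic. Grafting glucosamine and oxidizing it with periodate does so while preserving covalent attachment. Adding glycerol or detergent during binding is unlikely to rescue it.

That starting density has only narrow support, which is why your comparison matters. Many lipases are activated by hydrophobic surfaces and may behave differently.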